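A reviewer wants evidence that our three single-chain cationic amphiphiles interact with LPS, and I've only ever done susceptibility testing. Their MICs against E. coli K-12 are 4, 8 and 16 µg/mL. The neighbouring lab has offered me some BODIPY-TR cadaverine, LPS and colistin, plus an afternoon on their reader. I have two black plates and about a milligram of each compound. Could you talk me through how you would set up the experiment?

I'd run displacement curves for all three against colistin, using one plate to set conditions and the other to measure. LPS quenches the dye, and compounds that displace it restore fluorescence. Keep doses mostly at or below the MIC, because with amphiphiles like yours the signal can rise early and then fall, probably as mixed micelles with LPS quench the dye again. Beforehand, make 10 mg/mL stocks in water or DMSO and vortex the LPS thoroughly.

Use 50 mM Tris, pH 7.4, 100 µL per well, and excitation and emission near 580 and 620 nm. On plate one, titrate LPS from about 1 to 50 µg/mL against 2.5 µM dye, setting the gain on dye alone. Choose the lowest LPS concentration giving strong quenching, probably around 10 µg/mL, and confirm colistin reverses it. Use spare wells to test each compound's dilutions with dye but no LPS, because micelles can alter fluorescence. That blank misses mixed micelles, so also titrate with LPS up to four times the MIC to locate any peak.

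On plate two, add 50 µL of double-strength LPS and dye premix to 50 µL of compound. Use seven twofold dilutions down from each peak, or from twice the MIC if unsure, and seven threefold dilutions of colistin from 128 µg/mL final. Triplicates take 84 wells, leaving twelve for buffer, dye alone and LPS plus dye. Match DMSO throughout, avoid bubbles, and read after 30 minutes in the dark.

Calculate percentage displacement between the LPS-plus-dye and dye-only signals, and compare compounds at matched molar doses on the rising part. Report falling points without fitting them, and give molar EC50s only for curves that truly plateau. This supports LPS binding without proving it causes killing. For supporting evidence back in your own lab, test whether added LPS raises the MICs.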